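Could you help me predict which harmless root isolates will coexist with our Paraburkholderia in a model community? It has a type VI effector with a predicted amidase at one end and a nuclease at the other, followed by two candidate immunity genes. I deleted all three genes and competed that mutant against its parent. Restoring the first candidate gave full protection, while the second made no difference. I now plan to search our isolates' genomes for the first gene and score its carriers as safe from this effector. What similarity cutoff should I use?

Your evidence that one gene suffices comes entirely from Paraburkholderia prey. Kin can withstand a functional domain without its immunity protein, so other isolates may need both genes. How often this happens is unknown, so check before choosing a cutoff.

Find a susceptible second prey by expressing each domain in laboratory E. coli, directing the amidase to the periplasm. Next, identify your attacker's other effectors by comparing wild-type and secretion-deficient secretomes. Delete them and your effector, keeping immunity and structural genes, since their killing would otherwise mask the answer. Confirm that Hcp secretion persists and that killing falls to the secretion-deficient level.

Add back an empty vector, the full effector, or each single-ended truncation with the whole secretion domain, and verify secretion. Compete these against E. coli and deleted kin, each carrying neither, either, or both candidates. Start at four attackers per prey for four hours on agar, and compare log survivors within species.

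If only the second gene blocks the amidase truncation in E. coli, search your genomes for both genes.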